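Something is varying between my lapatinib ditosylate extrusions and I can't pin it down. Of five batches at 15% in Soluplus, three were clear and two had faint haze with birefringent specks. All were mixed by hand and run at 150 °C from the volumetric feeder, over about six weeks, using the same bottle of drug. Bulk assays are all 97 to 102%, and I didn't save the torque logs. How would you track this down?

My best bet is undissolved drug agglomerates from hand mixing, which bulk assay would miss. At 150 °C the salt must dissolve far below its melting point, so small variations matter.

- Clustered specks suggest mixing. Sieve the drug through 150 µm, dilute geometrically and tumble for 15 minutes.
- Haze that comes and goes along the strand suggests feeder surges. Weigh 30-second catches and keep the hopper level constant.
- Haze that tracks date or humidity suggests moisture, which plasticizes Soluplus. Measure water in both powders and condition them consistently.

First confirm by Raman that the specks are drug, then run three controlled batches, saving torque logs. If specks persist, feed more slowly or drop to 10%. If they only appeared during storage, suspect recrystallization and pack with desiccant.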